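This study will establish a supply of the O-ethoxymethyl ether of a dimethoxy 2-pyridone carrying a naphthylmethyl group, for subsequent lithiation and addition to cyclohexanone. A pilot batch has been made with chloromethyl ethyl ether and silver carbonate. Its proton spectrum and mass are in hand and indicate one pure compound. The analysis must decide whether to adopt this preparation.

We will presume N-alkylation, which silver can give exclusively with this reagent. Because mass and proton data are ambiguous, the linking methylene carbon of the protecting group will decide: about 91 ppm indicates oxygen, and 71–78 ppm nitrogen. An N-result will prompt fresh, silver-free protection in dry DMF (0.3 M) with DIPEA (2 equivalents) and the carcinogenic chloromethyl ether (3 equivalents), for 3 hours at room temperature in a hood. Precedent being limited, we will recheck the product. Colour with LDA will not count as evidence, since the N-isomer can turn purple without adding.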